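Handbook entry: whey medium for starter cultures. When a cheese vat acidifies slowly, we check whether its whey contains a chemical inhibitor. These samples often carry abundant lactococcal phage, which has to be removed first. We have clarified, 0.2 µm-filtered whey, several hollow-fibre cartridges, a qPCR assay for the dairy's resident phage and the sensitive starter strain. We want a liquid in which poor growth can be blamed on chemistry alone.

The usual approach is to choose pores nominally smaller than the phage and dismiss any signal in the filtrate as free DNA. However, pore sizes vary, and intact particles can pass. Even 95% removal is just 1.3 logs, and the remainder may wipe out a starter as thoroughly as untreated whey does. Choose the cartridge by whether its filtrate still infects.

1. Pass about 10 ml through 750, 500 and 300 kDa in turn, concentrating tenfold and sending the filtrate onward. Save some of each fraction, so that you can locate any passage.
2. Restore fractions to the starting volume with phage-free buffer, allowing for samples removed. This makes concentrations comparable.
3. Run qPCR and calculate log reduction as log10(feed concentration/filtrate concentration). Multiply filtrate concentration by the volume added per culture, because the cells respond to the dose that remains.
4. Count SYBR Gold-stained particles on 0.02 µm filters by epifluorescence. Counts near the genome number argue against free DNA, although unrelated phages also stain.
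5. Expose the starter to each fraction, the feed and buffer alone. Follow growth and plate for plaques, which distinguish phage from chemical inhibition. This is the deciding step, and a qPCR-positive filtrate counts as infectious until it passes.
6. Adopt the largest cutoff that leaves no detectable infectivity, since tighter membranes may also remove proteins of interest. If plaques persist, refilter or go lower.
7. Retest with whey fed directly to that cartridge, because a downstream position in the series gave it an easier load.

The basis for this precaution is limited experience with an oyster herpesvirus, whose suitable cutoff need not suit a smaller phage. Step 5 supplies the evidence for our system. Record its detection limit, since a clean plate does not prove absence.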